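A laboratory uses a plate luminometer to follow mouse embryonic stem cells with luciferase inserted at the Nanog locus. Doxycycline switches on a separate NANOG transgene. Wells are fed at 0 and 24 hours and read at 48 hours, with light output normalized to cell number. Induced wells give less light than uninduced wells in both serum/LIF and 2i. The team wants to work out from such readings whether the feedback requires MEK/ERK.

The usual approach treats repression in 2i as repression without ERK, but this fails because ERK can reactivate between feeds. Following the signal back to its source shows which comparison is needed.

Let B be the background-subtracted light per uninduced cell in a given medium. If induction removes a fraction R, induced cells give B(1 − R). Therefore:

R = 1 − (induced/uninduced).

B cancels only within one medium. This matters because baseline NANOG can be about twice as high with PD0325901 alone as in 2i.

Next, R develops over many hours. As a simple model, write R = R₀ + f(E), where R₀ is ERK-independent repression, E is ERK activity accumulated during the assay, and f(0) = 0. A reading isolates R₀ only when E is near zero.

In 2i, phosphorylated ERK (pERK) is undetectable for about 4 hours, but CHIR99021 brings it back from around 8 hours, with or without induction. Two feeds thus leave roughly 32 of the 48 hours open to signalling. PD alone in serum/LIF keeps pERK down between daily feeds, so that is the condition that estimates R₀. The procedure follows from this.

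1. Adapt cells for at least two passages to serum/LIF containing no inhibitor, 1 µM PD, 3 µM CHIR, or both. Add serum-free 2i if it is your standard medium.

2. Check E directly, because results are mixed across laboratories. Blot pERK and total ERK at 1, 4, 8, 12, 16, and 24 hours after each feed, with PD and 2i sharing a membrane. Where pERK returns, titrate one inhibitor at a time.

3. Confirm transgene induction everywhere, since weak induction also shrinks R.

4. Calculate R from the medians of paired wells in at least three biological replicates.

5. Infer dependence if R approaches zero under sustained suppression but persists where pERK returns. Corroborate this with 2 µM SU5402 without CHIR. Infer independence only if R survives verified suppression.

Attributing the repression in 2i to residual ERK remains an inference. To test it, retain CHIR, remove the rebound with extra PD, and measure R again.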